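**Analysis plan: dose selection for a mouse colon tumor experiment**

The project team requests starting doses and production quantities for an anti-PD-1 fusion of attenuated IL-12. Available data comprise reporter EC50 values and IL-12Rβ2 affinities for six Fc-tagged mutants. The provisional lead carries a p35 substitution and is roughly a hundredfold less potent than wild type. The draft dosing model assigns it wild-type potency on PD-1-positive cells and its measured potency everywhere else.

The lead's p40 is intact, so it may still bind cells through IL-12Rβ1. If so, anchoring through PD-1 would add little, and the modeled hundredfold selectivity could be close to none. Dose calculations will wait for these steps.

1. We will measure Fc staining of cells with both receptor chains across 10 pM to 1 µM, without anti-PD-1 and with wild type reaching saturation. We will subtract receptor-negative background and confirm on activated T cells.
2. The lead will keep its place only if cell binding is strongly reduced and high-dose signaling persists. Otherwise we will seek a replacement, beginning with p40 mutants.
3. The model will use measured rescue, EC50(irrelevant-antibody fusion) / EC50(targeted fusion), in place of fold attenuation. Rescue must require PD-1 and fall under antibody blockade.
4. Bead-calibrated counts will establish whether the reporters' ratio of PD-1 to receptor resembles that of tumor-infiltrating T cells.

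Evidence for failed p35 rescue is narrow and comes from reporters, so step 3 will also include the original lead.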